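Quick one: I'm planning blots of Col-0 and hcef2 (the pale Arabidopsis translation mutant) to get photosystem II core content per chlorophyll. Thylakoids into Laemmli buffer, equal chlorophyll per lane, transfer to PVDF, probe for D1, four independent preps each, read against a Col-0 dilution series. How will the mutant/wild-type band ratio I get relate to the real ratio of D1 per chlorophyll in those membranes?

A D1 molecule begins this experiment embedded in a thylakoid, where light damages it and repair replaces it over tens of minutes to hours. Once the leaf is ground, replacement stops, but damage and proteolysis can continue. A pale mutant with impaired translation might be more vulnerable during that wait. To shift the ratio appreciably, however, it would have to lose roughly a fifth more of its D1 than Col-0 does. In an ordinary cold, dimly lit preparation, there is little excitation and proteases are slow, so such a loss is unlikely. D1 and chlorophyll then pellet together in the same membranes.

In Laemmli buffer, D1 loses its pigments and partners and becomes coated with SDS. Boiling could aggregate this hydrophobic protein, but the usual gentle warming avoids that. Its sequence is the same in both genotypes, so it should migrate, bind PVDF and present its epitope alike, whatever its previous assembly state.

In the lane, mutant D1 may have more protein around it, because pale membranes can carry more protein per chlorophyll. That would matter for a claim about D1 per total protein or per leaf area. Here chlorophyll is the intended denominator, so equal chlorophyll is the correct loading. The extra protein would have to overload the gel or hinder transfer to introduce a bias, which is unlikely at roughly a microgram of chlorophyll or less per lane. The dilution series accounts for any nonlinearity in detection.

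The mutant/wild-type ratio, read from within the Col-0 dilution series, should therefore match the real ratio of D1 per chlorophyll, within ordinary blot scatter of roughly 10 to 20 percent. A mutant band matching the 50 percent standard means about half as much D1 per chlorophyll. No correction for total protein is needed, and the plan stands.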